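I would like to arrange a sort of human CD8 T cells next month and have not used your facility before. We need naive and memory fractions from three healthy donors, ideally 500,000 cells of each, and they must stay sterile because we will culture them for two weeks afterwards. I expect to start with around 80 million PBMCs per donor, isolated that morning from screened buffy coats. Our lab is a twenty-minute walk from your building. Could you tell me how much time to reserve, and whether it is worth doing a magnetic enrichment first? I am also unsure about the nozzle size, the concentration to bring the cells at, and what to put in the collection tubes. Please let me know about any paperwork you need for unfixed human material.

Please reserve four hours, and yes, enrich first. That allows 30 to 45 minutes per donor, plus aseptic setup, cleaning between donors and purity checks. Unenriched, each donor would take three hours or more.

1. Use an untouched, total CD8 negative selection kit. From 80 million PBMCs, expect roughly 5 to 12 million cells, usually enough for 500,000 naive and 500,000 total memory cells. Naive cells can be scarce in older donors, so process extra PBMCs if available.
2. Stain for CD3, CD8, CD45RA, CCR7 and viability. Naive cells are positive for both CD45RA and CCR7. Decide beforehand whether memory should include CD45RA-positive, CCR7-negative cells. Bring unstained, single-stain and CCR7 fluorescence-minus-one controls.
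3. I would use the 100 micron nozzle at about 20 psi, which is gentle on cells destined for culture. An 85 micron nozzle is a good alternative if time is tight.
4. Bring cells at about 10 million per mL in calcium- and magnesium-free PBS with 2% FBS, 25 mM HEPES and 1 mM EDTA. Pack spare buffer and sterile 35 to 40 micron strainers for filtering just before sorting.
5. For collection, bring capped, sterile 5 mL polypropylene tubes containing 1 mL of HEPES-buffered medium with 20% serum, plus spares. Wet the walls with it to improve recovery. Afterwards, spin the cells into fresh medium with penicillin and streptomycin, as sorting is aseptic rather than strictly sterile.
6. The walk is no problem. Carry the tubes cold and dark in a labelled, leakproof secondary container.

Unfixed human cells need biosafety approval even when screened. Please send your risk assessment, institutional biosafety approval, supplier's screening details and ethics approval or exemption about two weeks ahead, along with billing details, and we will confirm any registration forms.

Choose an afternoon slot, since isolating, enriching and staining three donors can easily take five hours.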